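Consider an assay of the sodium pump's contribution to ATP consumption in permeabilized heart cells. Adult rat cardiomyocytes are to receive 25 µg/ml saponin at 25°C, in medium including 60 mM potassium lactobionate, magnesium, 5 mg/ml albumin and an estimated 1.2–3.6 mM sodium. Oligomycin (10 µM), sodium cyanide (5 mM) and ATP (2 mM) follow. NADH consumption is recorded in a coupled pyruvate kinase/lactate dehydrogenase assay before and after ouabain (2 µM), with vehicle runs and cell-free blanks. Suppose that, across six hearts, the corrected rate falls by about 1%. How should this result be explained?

Your 1% measures the pump's share only if ouabain stops the pump, and the species matters here. Most pumps in rat cardiomyocytes contain the resistant α1 isoform, which needs tens of micromolar ouabain or more for half inhibition. Your 60 mM potassium weakens binding further. At 2 mM you would block most activity, but at the stated 2 µM you would inhibit at most a few percent of α1, plus some of the sensitive α2 minority. If roughly a tenth of pump activity were blocked, a true share of 10% would produce your result, so this is large enough to change the interpretation.

The pump is also probably running well below capacity. After permeabilization, the bath sets the sodium at its cytoplasmic sites, where half activation takes roughly 10–20 mM and potassium competes. At 1.2–3.6 mM it would be nearly idle. However, unless your estimate already includes it, sodium cyanide raises the total to about 6–9 mM, and sodium salts of ATP or assay reagents would add more. Low sodium therefore limits activity, but you cannot assume that it silences the pump.

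I would explain the fall as the small portion of ATP consumption sensitive to 2 µM ouabain, with most pumps uninhibited and sodium below saturation. It does not show that the pump uses only 1% of ATP, either here or in intact cells. Repeat with about 2 mM ouabain, checking for a plateau, at both your present measured sodium and a saturating level. That will separate the pump's share in this medium from its capacity.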